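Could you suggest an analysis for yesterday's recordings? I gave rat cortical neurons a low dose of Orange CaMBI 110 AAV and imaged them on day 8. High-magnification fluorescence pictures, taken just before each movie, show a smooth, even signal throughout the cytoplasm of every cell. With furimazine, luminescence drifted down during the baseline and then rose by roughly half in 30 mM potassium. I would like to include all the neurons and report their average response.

You can include them all. The reason to hesitate over a day 8 culture would be that Orange CaMBI 110 aggregates when overexpressed, sometimes extensively by day 5 after a high viral dose. Cells with those fluorescent puncta emit little light and fail to respond, dragging the average down. Your pictures show diffuse sensor in every cell at the time of recording, so there is no need to repeat the experiment earlier.

1. Outline each neuron and subtract nearby background to get L(t).
2. Fit its unstimulated frames with B(t) = (B₀ − P)exp(−kt) + P, where B₀ is the initial brightness, k is the decay constant and P is the plateau. This accounts for the ordinary drift as furimazine is used up.
3. Calculate L(t)/B(t) − 1 and take the peak within the same stimulation window for every cell.
4. Average within each dish, then summarize across independent cultures, stating that no cells needed exclusion.

A rise of about half is plausible for this sensor, so report the corrected amplitudes as they stand.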